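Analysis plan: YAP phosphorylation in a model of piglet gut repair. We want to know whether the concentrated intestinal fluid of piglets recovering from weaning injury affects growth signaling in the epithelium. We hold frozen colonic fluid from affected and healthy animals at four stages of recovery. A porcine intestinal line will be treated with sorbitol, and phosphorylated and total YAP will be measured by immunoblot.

Osmometry will come first, because the dose can determine the direction of the answer. For each stage, added sorbitol in mM will approximately equal affected minus healthy osmolality in mOsm/kg.

We will not default to the conventional 0.2 to 0.5 M, which increases inhibitory YAP phosphorylation. Exposure to about 0.1 M for 20 minutes decreases it and induces target genes. Mouse colon regenerating after dextran sulfate sodium (DSS) injury matches this gentler condition, but piglets need their own measurement.

The primary outcome will be phospho-S127 and phospho-S381 (human numbering) divided by total YAP at 20 minutes, comparing the calculated dose with an equal addition of plain medium. A decrease will count as activation only if CTGF and CYR61 transcripts also rise. If the mild-stress pathway is responsible, OXSR1 knockout should remove both effects, while NLK knockdown should spare the decrease.

Evidence for this response is limited, and laboratories report mixed results. We will therefore test 0, 0.05, 0.1, 0.2 and 0.4 M at fixed time and density to establish whether and where pig cells switch direction.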